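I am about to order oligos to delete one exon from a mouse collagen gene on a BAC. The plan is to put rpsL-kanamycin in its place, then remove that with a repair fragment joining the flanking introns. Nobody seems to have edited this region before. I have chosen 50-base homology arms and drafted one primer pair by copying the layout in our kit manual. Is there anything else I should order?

Order a second pair with the cassette-binding segments exchanged between the arms, and build both cassette orientations in parallel. Although the cassette is temporary and has its own promoter, its direction can determine whether the intermediate survives in E. coli. At human transthyretin, it must oppose the gene, but one locus cannot predict yours. Verify both junctions, retransform a fresh streptomycin-resistant host, and continue with whichever version keeps its expected digest and streptomycin sensitivity after regrowth. If you can build only one, opposite is a weakly supported default.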